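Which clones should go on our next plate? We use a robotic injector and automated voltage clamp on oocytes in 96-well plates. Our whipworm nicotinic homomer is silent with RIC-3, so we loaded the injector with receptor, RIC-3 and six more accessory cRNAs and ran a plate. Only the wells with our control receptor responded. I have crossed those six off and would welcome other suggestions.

Put those six back on your list. A helper that works alone can lose its effect in a mixture, so your plate tested one recipe many times without excluding any ingredient. Assign 12 to 15 wells to receptor plus RIC-3, and equal blocks to that baseline plus one candidate each. Start with NRA-2, NRA-4 and EMC-6, keeping even the two NRA proteins apart. Read all blocks on day three. Evidence across receptors is limited, so confirm hits in fresh oocytes, and adopt a combination only if it outperforms your best single addition.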